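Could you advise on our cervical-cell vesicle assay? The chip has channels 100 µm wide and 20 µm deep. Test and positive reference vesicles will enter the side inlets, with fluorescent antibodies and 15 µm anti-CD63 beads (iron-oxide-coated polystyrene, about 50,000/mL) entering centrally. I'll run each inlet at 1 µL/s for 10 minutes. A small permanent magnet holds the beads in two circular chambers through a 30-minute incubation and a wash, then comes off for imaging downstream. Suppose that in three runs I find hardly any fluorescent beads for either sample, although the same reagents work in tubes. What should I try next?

Since the reagents work in tubes, I first wonder whether the beads stay in the chip. The channel cross-section is only 0.002 mm², so 1 µL/s means about 0.5 m/s. Even if a chamber widens to a millimetre at the same depth, the liquid still moves at roughly 50 mm/s.

For a 15 µm bead, that gives a Stokes drag of roughly 7 nN, and the close walls increase it. I would roughly estimate tens to hundreds of piconewtons from a small magnet acting on an iron-oxide-coated bead. Drag probably wins by tenfold to several hundredfold, so most of the 30,000 beads delivered would leave during loading, before incubation begins. That would affect test and reference alike.

I also wonder about jamming, since 15 µm beads have little clearance in a 20 µm channel and doublets could lodge. That is plausible, but it should leave visible accumulations upstream and a falling flow or rising pressure, whereas washout would occur even in a clear chip.

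I would therefore fix bead retention before changing any reagents. I would run beads alone, watch the chambers in brightfield and count beads in the outflow with the magnet on. I would start near 0.1 µL/min per inlet, bring the magnet as close as possible and raise the flow only while the beads hold. Because ten minutes would then deliver only about 50 beads, I would concentrate them ten- to twentyfold or load for longer. I would stop the flow for incubation, wash equally gently and retest the positive reference. If that is too slow, I would deepen the chambers or add a retaining weir.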